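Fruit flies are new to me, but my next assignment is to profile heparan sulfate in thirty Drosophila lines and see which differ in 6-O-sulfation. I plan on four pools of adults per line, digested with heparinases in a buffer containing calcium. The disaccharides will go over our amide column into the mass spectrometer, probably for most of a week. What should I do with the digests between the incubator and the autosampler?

I should add EDTA to 2.5 mM after digestion, then heat, spin and filter through 30 kDa cellulose. Merely heating would stop the heparinases, but with calcium in the digests and no EDTA, an amide column stops resolving the disaccharides relatively soon. That is a lesson from everyday use, not a formal comparison, and I need my sulfation isomers separated all week. Polyethersulfone and polypropylene plates are out because they bleed PEG-like polymers into water/acetonitrile. All 120 pools will get EDTA and go through Millipore MSUN03010 plates.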